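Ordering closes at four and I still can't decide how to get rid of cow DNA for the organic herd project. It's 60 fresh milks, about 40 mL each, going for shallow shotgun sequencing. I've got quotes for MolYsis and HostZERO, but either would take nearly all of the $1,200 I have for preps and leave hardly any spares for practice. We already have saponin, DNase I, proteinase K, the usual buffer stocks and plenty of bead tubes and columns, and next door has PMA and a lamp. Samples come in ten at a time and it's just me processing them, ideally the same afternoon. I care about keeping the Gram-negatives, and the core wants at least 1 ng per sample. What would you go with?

Go with saponin and DNase I, and skip the kits. Ten samples fit into an afternoon, and you can afford to practise. PMA is less attractive because residual milk turbidity blocks the light.

I'd start here:

- Add citrate to 2% before the first spin, so casein doesn't pack into a clot that is harder to disperse afterward. Spin at 6,000 g for 20 minutes at 4 °C, remove the fat and wash twice in PBS.
- Treat with 1 mL of 0.05% saponin for 10 minutes at room temperature, keeping the dose low to spare Gram-negatives.
- Pellet, wash and digest with about 50 U of DNase I in low-salt buffer containing magnesium and calcium for 30 minutes at 37 °C.
- Stop with EDTA, wash, bead beat, digest with proteinase K and elute from the column in 25 µL. If time runs short, freeze the pellets after depletion.

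First, split two or three milks between untreated, 0.05% and 0.2% saponin, and compare bovine, 16S and Pseudomonas qPCR. Take the gentlest treatment that removes most cow DNA, and buy a small kit only if neither works.

Your tightest constraint is yield, since clean milk may give under 1 ng after depletion. Ask the core whether they can run extra PCR cycles on those. Before four, order any primers or high-sensitivity Qubit reagents you lack.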